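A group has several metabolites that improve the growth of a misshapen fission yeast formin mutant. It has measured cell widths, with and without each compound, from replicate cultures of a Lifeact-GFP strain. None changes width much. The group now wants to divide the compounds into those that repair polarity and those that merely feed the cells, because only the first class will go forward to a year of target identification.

A width measured in tagged cells reflects the mutation, the treatment and the tag, because Lifeact alters actin dynamics and can itself reduce a shape defect.

As an illustrative model, let the mutation add excess width D. Suppose Lifeact removes a fraction r, and treatment removes a fraction t of what remains. Excess width is then D(1 − r)(1 − t). Subtracting treated from untreated width gives Dt without Lifeact, but only Dt(1 − r) with it. If the tag removes half the defect, half the response disappears, and a useful compound may be discarded.

Tagged data alone cannot separate these terms. Measure mutant and wild type with and without both tag and compound. Subtract tagged rescue from untagged rescue per replicate, which estimates Drt, and give a confidence interval. Masking has little published support, so let this comparison decide whether classification requires untagged cells.

Breakdown can also keep t small. Delete a degrading enzyme and retest, including untreated deletion controls. Across twofold dilutions, a higher requirement for growth suggests nutrition, stronger rescue suggests intact action, and no change is ambiguous.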